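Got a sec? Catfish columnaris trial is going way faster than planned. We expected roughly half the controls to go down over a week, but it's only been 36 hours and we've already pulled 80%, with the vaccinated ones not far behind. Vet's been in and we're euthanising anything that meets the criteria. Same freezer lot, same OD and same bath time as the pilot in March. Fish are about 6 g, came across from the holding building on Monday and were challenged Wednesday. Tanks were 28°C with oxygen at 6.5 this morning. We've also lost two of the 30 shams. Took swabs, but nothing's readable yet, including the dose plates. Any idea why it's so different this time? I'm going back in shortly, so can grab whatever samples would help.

My best bet is stress from Monday's move, possibly with an infection they brought along, since overdosing wouldn't kill shams. Water quality or cross-contamination could, and clumping can hide a higher dose at the same OD.

I'd grab:

- Gill and skin wet mounts, gill and kidney cultures (Shieh or TYES, plus blood agar), and fixed and frozen tissue from freshly euthanised fish, including sick shams.
- The same from fish still in holding. Disease there implicates the stock, while columnaris in shams alone needs typing against your strain.
- Water for ammonia, nitrite, pH and hardness. Compare with March, including flow and temperature, as warmer, harder water accelerates columnaris.

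Keep recording removal times, though this run may understate protection. Next time, screen the fish, acclimate for two weeks and pilot the dose again.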